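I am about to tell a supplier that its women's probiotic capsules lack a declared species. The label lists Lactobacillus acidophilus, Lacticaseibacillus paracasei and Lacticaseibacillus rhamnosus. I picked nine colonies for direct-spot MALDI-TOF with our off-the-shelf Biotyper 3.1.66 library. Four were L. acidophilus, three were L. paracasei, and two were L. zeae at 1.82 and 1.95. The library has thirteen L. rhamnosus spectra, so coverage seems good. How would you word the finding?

Hold the letter, because your two L. zeae colonies are probably the missing L. rhamnosus. Even with thirteen entries, this library can give directly spotted L. rhamnosus that name at scores of 1.7 to 2.0. The label supports this reading, but the pattern is known from limited evidence and needs confirming.

Check the runner-up matches and respot both isolates with 70% formic acid. Make L. rhamnosus PCR your first molecular test, using primers that exclude its relatives. Run L. rhamnosus as a positive control beside L. zeae, L. casei and L. paracasei negatives. If an independent assay confirms a positive, report the species as present. Should amplifiable DNA test negative, use L. casei and L. paracasei assays, then genome sequencing.

Even then, nine colonies cannot establish absence. For 95% detection of a species making up a fraction p of colonies, pick ln(0.05)/ln(1−p) at random, or 29 when p is 0.1. Also test pooled growth and capsule powder by PCR. If only the powder is positive, suspect scarce or nonculturable cells.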